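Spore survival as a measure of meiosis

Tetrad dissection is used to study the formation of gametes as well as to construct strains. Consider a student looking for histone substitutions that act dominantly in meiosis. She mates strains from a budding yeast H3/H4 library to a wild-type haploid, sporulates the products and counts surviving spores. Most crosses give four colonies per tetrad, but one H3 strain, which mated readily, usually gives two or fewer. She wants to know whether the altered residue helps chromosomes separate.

First establish how many chromosome sets entered meiosis. A library stock can double its genome without losing its markers or its ability to mate. Its cross to a haploid is then triploid, and half or more of the spores may die whatever histone they carry. Dissecting more tetrads merely measures that loss more precisely. Genotyping survivors is also insufficient, because a dominant meiotic defect could likewise kill spores of every genotype.

Fix growing cells of the parent, stain their DNA, and run them through a flow cytometer beside known haploid and diploid cultures. A diploid profile means that the cross cannot answer her question.

Even with a haploid profile, another mutation could be responsible. She should therefore integrate the allele into a fresh haploid and prepare a control with the unmutated cassette. After confirming sequence and ploidy, she should freeze several independent isolates and cross each to the same tester. The substitution is implicated if poor survival recurs and, in crosses of the progeny, follows the allele. Until then, the observation belongs to that library stock alone.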